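Glance at a surface-labelling experiment on mouse TMC1, and you might decide that this membrane protein hardly reaches the cell surface. But it labels poorly even when it gets there. The label, biotin, attaches to external lysines, and these probably lie against the membrane or are tied up in salt bridges.

Now take the immune receptor Siglec-1, which grips sugars on its own cell and thereby escapes one antibody. Remove the sugars and staining climbs, as though the cell had made more receptor. Both methods count only the sites they can reach.

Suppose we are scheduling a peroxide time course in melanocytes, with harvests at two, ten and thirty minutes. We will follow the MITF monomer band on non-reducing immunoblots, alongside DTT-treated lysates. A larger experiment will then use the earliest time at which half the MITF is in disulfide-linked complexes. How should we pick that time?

Again, a probe must find its target in altered surroundings, and whatever it misses will be scored as gone. The antibody's site on MITF corresponds to those lysines, and an unidentified, reversible modification probably obstructs it, as the sugars obstruct Siglec-1. Pick the time when the band has halved, and you may harvest very little complex.

Can't we just remove the obstruction? Here the comparison breaks down, because DTT also dismantles the complexes. The band returns either way.

In fact, most MITF can remain at monomer size while its band all but disappears. So separate first and reduce afterwards. At each time, block thiols with 100 mM N-ethylmaleimide for five minutes before lysis. Run a non-reducing lane, excise it, and give it 500 mM DTT at 65 °C for 15 minutes. Lay it across a second gel, run and blot. Original monomer lands on the diagonal, with released MITF beside it at the same height. Schedule from the released share of their combined signal, and if that never approaches half, revise the target.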